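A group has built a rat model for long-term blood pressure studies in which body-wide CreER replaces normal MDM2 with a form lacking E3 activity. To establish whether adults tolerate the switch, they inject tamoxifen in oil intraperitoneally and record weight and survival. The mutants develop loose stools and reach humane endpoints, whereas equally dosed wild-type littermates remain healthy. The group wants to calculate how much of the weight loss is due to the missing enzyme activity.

Most people would first subtract the controls' weight loss from the mutants'. Writing out where each loss comes from shows why that is insufficient.

**Step 1. List the contributions.** Let G be loss caused by the switched allele alone, T the loss caused by treatment alone, and X the extra loss when both occur together. X is plausible because p53 accumulates in the mutant just when an abdominal bolus may be stressing its gut.

**Step 2. Subtract.** With intraperitoneal (IP) dosing, controls lose T(IP) and mutants lose G + T(IP) + X(IP). The difference is:

D(IP) = G + X(IP).

A large difference is therefore possible even when G is near zero. Adding controls cannot help, because none experiences X.

**Step 3. Change the route.** Subcutaneous (SC) dosing switches the allele without placing oil in the abdomen:

D(SC) = G + X(SC).

**Step 4. Cancel the genotype term.** At equal dose and recombination, G is shared, so:

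D(IP) − D(SC) = X(IP) − X(SC).

A large gap reveals harm that depends on route. If D(SC) is also near zero, the allele itself costs little weight over that period.

**Step 5. Collect the measurements.** With ethical approval, treat a few mutants and Cre-positive wild-type littermates by each route, using the same rat-appropriate dose. Weigh daily, calculate percentage losses on a common day before animals reach endpoints, and examine gut at days 5 and 10, or at euthanasia if earlier.

**Step 6. Test the cancellation.** Compare allele-specific PCR and p53 accumulation between routes. Recheck recombination at the end, since unswitched cells can repopulate tissues.

The supporting evidence is limited to one allele in a few mice, so this pilot must decide the matter for rats. It will not distinguish among oil, local tamoxifen exposure and absorption rate as causes.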